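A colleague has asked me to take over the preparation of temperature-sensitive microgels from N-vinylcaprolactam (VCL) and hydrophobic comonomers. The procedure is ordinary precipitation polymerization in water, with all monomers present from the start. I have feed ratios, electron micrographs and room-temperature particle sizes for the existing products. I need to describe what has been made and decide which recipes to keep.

A rushed description would give every uniform sphere a comonomer core and a responsive VCL shell. Yet a fast comonomer with hydrophobic groups beside the backbone can prevent VCL incorporation. For short-spacer pyrazole methacrylamides, a 15 mol% feed can mean almost pure comonomer spheres that ignore heating. Evidence beyond pyrazoles is lacking, so I'll test each chemistry.

I need proton NMR of weighed, dialyzed, dried material in deuterated chloroform with an internal standard. Multiplying the standard's moles by the comonomer-to-standard ratio of per-proton integrals gives comonomer moles. I'll subtract the corresponding mass from the sample mass and divide by 139.2 g/mol to estimate VCL moles, disregarding crosslinker. Sizing at 20 and 50 °C comes next. A flat response with no poly(VCL) peaks rules a recipe out.

For replacements, I favor long-spacer methacrylates, whose pyrazole versions track feeds of 5–15 mol%. Where a short spacer is essential, I'll cut the loading or hold the comonomer back for roughly three minutes after initiation, then measure the remaining enrichment and image again.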